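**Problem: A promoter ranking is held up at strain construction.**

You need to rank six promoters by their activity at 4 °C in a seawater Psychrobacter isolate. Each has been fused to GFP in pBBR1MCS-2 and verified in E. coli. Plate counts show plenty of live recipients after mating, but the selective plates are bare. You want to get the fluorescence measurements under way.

The usual response is to vary mating time and donor ratio, but improved delivery cannot rescue a plasmid that the recipient cannot copy. Some Psychrobacter strains appear unable to replicate pBBR1MCS-2. Experience varies among laboratories, and it does work in at least one strain, so confirm the diagnosis.

**Remedy:** Switch to a mobilizable shuttle with a native Psychrobacter replicon, such as pPS-BR. Alternatively, add a native plasmid's replication gene, promoter and origin to your backbone, avoiding close relatives of resident plasmids.

**Check:** Mate the empty shuttle and empty pBBR1MCS-2 into your isolate in parallel, and compare transconjugants per recipient. Success with the shuttle alone implicates replication. If both fail, verify the donors with a permissive host, then look at selection, restriction and other replicons.

**Before ranking:** Recover intact plasmid from purified colonies, and measure the fraction remaining resistant after unselected growth at 4 °C for the full assay period. Plasmid loss could make a strong promoter look weak. Only then move the six fusions into the validated backbone.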